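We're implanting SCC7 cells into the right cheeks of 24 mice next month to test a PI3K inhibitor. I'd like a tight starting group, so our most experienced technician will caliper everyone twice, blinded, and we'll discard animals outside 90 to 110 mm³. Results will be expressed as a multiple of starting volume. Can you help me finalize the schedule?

Add a CT session before allocation. Your narrow window only looks uniform: muscle contributes so much to those readings that it can admit mice with virtually no tumor, even in expert hands.

Have each scan automatically aligned with its mirror image and the surplus tissue on the right summed. Set your cutoff above the values from unimplanted heads, randomize among similarly sized tumors, and scan again for the endpoint. Allow for a later start.

Should CT prove impossible, allocate all 24 randomly on a predetermined day and analyze endpoint size, with no multiples.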